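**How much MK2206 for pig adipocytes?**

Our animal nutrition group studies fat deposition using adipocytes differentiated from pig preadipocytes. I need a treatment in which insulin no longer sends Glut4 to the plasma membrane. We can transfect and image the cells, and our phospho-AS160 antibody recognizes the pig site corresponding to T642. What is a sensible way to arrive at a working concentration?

**Best answer**

The common approach is to add inhibitor until phospho-AS160 is undetectable, but that can take far more drug than you need. In mouse adipocytes, translocation can be completely lost with much of that signal remaining. A visible band therefore doesn't establish that any response survives.

Transfect HA-Glut4-GFP instead. After two serum-free hours, give vehicle or half-log doses spanning 0.01–10 µM for an hour, then 30 minutes with or without 1 nM insulin. Stain without detergent and measure background-corrected HA/GFP. Work out (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone), and use the lowest dose meeting a predetermined tolerance, perhaps 0.05–0.10. Keep your antibody for confirming that the drug reached Akt.

Don't skip the specificity control. Cells carrying near-endogenous amounts of MK2206-resistant Akt2-W80A should regain their normal insulin response at that dose. Its resistance is only established through 1 µM, so a failure higher up is ambiguous.

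The evidence isn't uniform across labs, and mouse numbers may not transfer to pigs, so test both block and rescue in your own preparation.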